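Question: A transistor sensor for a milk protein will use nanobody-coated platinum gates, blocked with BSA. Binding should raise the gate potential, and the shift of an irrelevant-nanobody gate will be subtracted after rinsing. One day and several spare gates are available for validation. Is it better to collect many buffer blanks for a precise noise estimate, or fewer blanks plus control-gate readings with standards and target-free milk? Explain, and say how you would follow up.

Model answer: The reported value depends on a second measurement that also encounters the sample. Any such correction assumes how the reference behaves, and introduces error if it behaves otherwise. In RNA sequencing, for example, dividing by total reads creates false trends in genes whose counts do not grow in proportion to that total.

Here the control is assumed to register only background common to both gates. Yet blocked nanobody controls on gold can rise in potential after touching proteins that then wash off. The mechanism is unknown, so on platinum this is a suspicion. If it happens, subtraction will remove real signal and make the sensor seem insensitive.

The second option is better, because no number of protein-free blanks can reveal a response to protein. Cover the full concentration range and plot the control's own shift. If it exceeds blank variability, try the treatment that works on gold: store both kinds of gate overnight at 4 °C in 10 nM lysozyme in 1× PBS. Rinse, incubate for 15 minutes in blank buffer, take a baseline and repeat the challenge. Adopt the treatment if the control stays flat while the sensing gate still responds.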